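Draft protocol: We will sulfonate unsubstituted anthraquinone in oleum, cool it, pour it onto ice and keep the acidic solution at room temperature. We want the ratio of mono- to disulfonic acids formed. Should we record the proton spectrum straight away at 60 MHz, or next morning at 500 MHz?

Comments: Waiting leaves products in contact with substances that might change them, and any continuing reaction enriches later forms at the expense of earlier ones. Crude di- and trisulfonated emodin, for example, become one monosulfonic acid within about three hours in acetonitrile/hexane at room temperature, which makes waiting a useful step before purification.

Such easy reversal, presumably hydrolysis, needs an activated ring. Emodin has three hydroxyl groups, whereas your electron-poor substrate has none. Unactivated arenesulfonic acids generally need hot aqueous acid to desulfonate, so choose the better resolution.

1. Quench and store the solution as drafted.
2. Record the spectrum next morning at 500 MHz.
3. Divide each resolved integral by its proton count and report the ratio.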